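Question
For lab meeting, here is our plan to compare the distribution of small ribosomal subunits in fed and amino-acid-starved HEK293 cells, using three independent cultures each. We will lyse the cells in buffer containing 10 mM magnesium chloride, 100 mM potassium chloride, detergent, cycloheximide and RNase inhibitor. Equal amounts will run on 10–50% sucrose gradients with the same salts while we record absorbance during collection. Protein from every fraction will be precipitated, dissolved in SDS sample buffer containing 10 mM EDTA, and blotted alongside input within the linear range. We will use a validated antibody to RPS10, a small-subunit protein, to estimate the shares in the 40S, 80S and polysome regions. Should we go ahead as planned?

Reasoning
The estimate relies on RPS10 signal following intact small subunits equally well in fed and starved cells. It would fail if starvation released the protein or modified much of it. RPS10 is known to be ubiquitinated when ribosomes collide, and starvation can stall elongation, so some polysomal signal could shift out of the main band. However, that modification normally affects a small share of the total, and RPS10 is a stable structural component under these mild conditions. Because every fraction is blotted beside input, with absorbance recorded independently, a substantial free pool or loss of signal would already be visible.

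The buffers offer another possible route to error. EDTA dissociates ribosomes and would ruin the profile if present during lysis or centrifugation. Here it is added only after the fractions have been separated, when each protein's position is fixed and denaturation is intended. Potassium can precipitate dodecyl sulfate, but the preceding protein precipitation leaves most of the salt behind.

Magnesium at 10 mM with 100 mM potassium chloride preserves ribosomes, including vacant 80S couples, which are likely to accumulate during starvation. That would matter if the 80S signal were being equated with active translation. The stated aim is only the distribution among three regions, and vacant couples properly belong in the 80S share. Matching the salts between lysate and gradient also gives little reason for redistribution during the run, while cycloheximide and RNase inhibitor limit runoff and polysome cleavage.

Starvation might also lower total ribosome content, but shares are calculated within each gradient, so this would not by itself distort them. Precipitation efficiency could vary with sucrose concentration, although both conditions face the same gradient and the summed signal can be compared with input. Linear detection and three independent cultures are adequate for the sizeable shift expected from polysomes towards 80S.

None of these objections holds up as a reason to change the design, and confidence is high that it will measure the intended distribution. The experiment should go ahead as planned.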